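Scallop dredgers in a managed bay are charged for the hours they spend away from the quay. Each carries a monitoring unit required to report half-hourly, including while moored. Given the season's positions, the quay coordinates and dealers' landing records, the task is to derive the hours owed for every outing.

A stay ashore registers only if the unit transmits, and mandatory units still lapse. Polygons then merge outings, which gap flags cannot separate.

A silence containing a call comprises steaming in, stopping and steaming out. With quay distances d1 before and d2 after, and transit speed v, it follows that stop = gap − (d1 + d2)/v.

Split inbound-then-outbound gaps when this exceeds a threshold tuned on that port's known calls, and corroborate with landings. For nearby fixes, docking falls d1/v after the silence begins, and sailing falls d2/v before it ends.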